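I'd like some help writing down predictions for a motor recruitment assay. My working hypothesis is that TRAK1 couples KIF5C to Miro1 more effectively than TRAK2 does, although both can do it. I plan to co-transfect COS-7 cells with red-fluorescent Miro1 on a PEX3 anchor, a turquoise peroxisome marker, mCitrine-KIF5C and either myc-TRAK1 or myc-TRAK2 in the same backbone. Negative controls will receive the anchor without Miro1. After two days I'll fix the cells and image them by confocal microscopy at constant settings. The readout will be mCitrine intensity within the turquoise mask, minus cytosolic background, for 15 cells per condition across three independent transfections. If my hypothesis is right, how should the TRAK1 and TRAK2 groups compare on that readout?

KIF5C is an active motor, so recruiting it can move the very organelles you are measuring. Over two days, peroxisomes carrying Miro1, TRAK and kinesin are likely to travel towards microtubule plus ends and gather at the cell periphery. Could that distort the comparison? Your turquoise mask follows the peroxisomes wherever they go, so relocation does not lose the signal. Tight clustering can raise the intensity per pixel by putting several organelles in one spot, but it should be greatest where most motor is recruited. That could enlarge the difference somewhat, and it is unlikely to reverse it.

If your hypothesis is right, the TRAK1 group should therefore show higher background-subtracted mCitrine intensity within the mask than the TRAK2 group, and both should exceed their anchor-only controls.

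With TRAK1, expect distinct mCitrine puncta or clusters coinciding with the red and turquoise signals, often near the cell edge. With TRAK2, expect weaker enrichment on peroxisomes relative to the cytosol, and probably less peripheral accumulation. With the anchor alone, values should lie near zero for either adaptor, because there is no Miro1 on the peroxisomes to receive the complex. You may still see some mCitrine on mitochondria in any group, since they retain endogenous Miro.

Your hypothesis predicts this order without specifying a fold difference. Individual cells will vary with how much of each plasmid they take up, so the TRAK1 and TRAK2 distributions may overlap even when their averages differ. Use mean intensity within the mask, average the cells within each transfection, and compare conditions using the three transfections as your replicates.

You could record the prediction as: "Peroxisomal KIF5C signal will be highest with Miro1 and TRAK1, intermediate with Miro1 and TRAK2, and near background without Miro1."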